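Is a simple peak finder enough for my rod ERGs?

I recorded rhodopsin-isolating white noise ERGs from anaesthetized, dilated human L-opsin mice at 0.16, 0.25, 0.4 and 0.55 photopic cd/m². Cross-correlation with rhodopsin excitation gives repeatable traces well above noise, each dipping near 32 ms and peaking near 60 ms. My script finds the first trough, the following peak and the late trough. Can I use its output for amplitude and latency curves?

A trough-then-peak search is the normal tool, and its weakness is that it accepts a trough whatever the waveform's polarity. That matters in these mice at around 2.5 to 10 cd/m², where rhodopsin stimuli can evoke a nearly full-sized, inverted cone-like response. Such levels have to be identified beforehand and kept apart from rod curves.

Your series stops at 0.55 cd/m², well below that range, and your traces have the ordinary rod shape. Go ahead and run the script on all four levels.

Average the first 6 ms for the baseline. Take N1 from baseline to the first trough, P1 from that trough to the peak, and N2 from baseline to the trough at about 105 to 140 ms. Count latencies from zero lag. Expect N2 to drop to something like a quarter of its starting size over your range, which is no reason to exclude a level.

Labs have had mixed results on how these waveforms change with light, so glance at the script's markers on your own traces as you normally would.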